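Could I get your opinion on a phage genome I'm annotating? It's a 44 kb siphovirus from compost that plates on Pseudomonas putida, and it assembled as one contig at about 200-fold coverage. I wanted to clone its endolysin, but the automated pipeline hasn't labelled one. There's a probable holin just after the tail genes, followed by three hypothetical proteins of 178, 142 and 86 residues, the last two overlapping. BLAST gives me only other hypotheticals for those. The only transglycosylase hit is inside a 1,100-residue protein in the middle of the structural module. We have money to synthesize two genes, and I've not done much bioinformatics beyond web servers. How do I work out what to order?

The 178-residue protein is your best bet, as its size and position after the holin both fit an endolysin. The overlapping 142 and 86 are probably the spanins, Rz and Rz1. The large transglycosylase is most likely a virion protein used during DNA entry, so I wouldn't order it.

First, run all three through the HHpred web server against PDB and Pfam, which finds relationships BLAST misses. Look for a lysozyme, amidase or peptidase match above about 90% probability over most of the protein. Then fold them with AlphaFold, submit the models to Foldseek, and check that the best match's catalytic residues are conserved.

Next, use DeepTMHMM and SignalP. An N-terminal membrane helix in the 142 and a lipoprotein signal in the 86 would support spanins. A hydrophobic start on the 178 suggests a signal-anchor-release endolysin, which can be toxic to express.

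Check the 178's start codon for an upstream ribosome binding site, then order it codon-optimized with a C-terminal His tag. Spend the second synthesis on a version without the anchor if it has one, and otherwise hold it back. If the searches point elsewhere, examine the remaining hypotheticals and unannotated gaps the same way.

You can also PCR candidates straight from lysate very cheaply. Induced E. coli that clear after adding 1% chloroform, while empty-vector cells stay cloudy, are good confirmation.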